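A stop codon placed inside a fluorescent reporter gene can test an engineered enzyme: if it loads azido-phenylalanine onto the matching transfer RNA, translation continues and the sample lights up. But tobacco lysate lights up with the enzyme left out, probably because resident enzymes perform the same task.

A nominally calcium-free rinse should likewise reveal how the human ion channel TRPM2 behaves without calcium. The channel seems permanently inactivated, yet partly recovers when calcium is bound up more thoroughly. Residual calcium probably keeps it trapped. The mechanisms differ, but in both cases a condition labelled "without" appears to retain a working supply.

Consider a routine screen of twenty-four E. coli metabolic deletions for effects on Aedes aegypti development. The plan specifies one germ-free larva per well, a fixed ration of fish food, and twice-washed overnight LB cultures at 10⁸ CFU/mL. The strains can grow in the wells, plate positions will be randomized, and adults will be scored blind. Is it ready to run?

The design assumes that removing a source removes its benefit. Wherever a substitute remains available, the removal will seem to matter less than it does. The deletion is our omitted enzyme, and the inoculum, like the rinse, may itself deliver what should be missing. Larvae digest the LB-grown cells, and this is probably why mutants that support development poorly can score as fully normal at 10⁸ CFU/mL. The screen risks false negatives, although the evidence so far is limited to fatty acid breakdown.

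Unlike trace calcium, these nutrients are packed inside the cells being tested, so changing the wash won't do. Amend the dose before starting:

1. Inoculate every strain at about 10³ CFU/mL, after checking that wild type reliably yields adults there.
2. Plate each inoculum to confirm delivery.
3. Track CFU in water and washed larvae, including fourth instars.
4. Retest at intermediate doses if both counts and development are poor.
5. Where counts are normal but development suffers, complement the deletion and test for rescue at 10⁸ CFU/mL.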